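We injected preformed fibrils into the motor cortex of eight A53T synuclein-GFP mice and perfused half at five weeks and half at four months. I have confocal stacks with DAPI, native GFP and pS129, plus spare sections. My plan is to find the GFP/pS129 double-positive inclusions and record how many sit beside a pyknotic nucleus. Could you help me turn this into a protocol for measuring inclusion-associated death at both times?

Inclusions in your sections glow because tagged synuclein has packed into fibrils. Most also stain for pS129, but a small subset does not, and these often accompany pyknotic nuclei. A double-positive rule therefore preferentially removes dying cells.

1. Hide pS129 while choosing fields and calling inclusions. Mark intense, compact or flame-shaped GFP, using size and brightness thresholds that reject diffuse somatic signal and presynaptic puncta in unseeded transgenics.
2. Assign somatic inclusions to nuclei in three dimensions, then score pyknosis and pS129 independently.
3. For each mouse, divide pyknotic inclusion-bearing cells by all GFP-defined inclusion-bearing cells. Split this by pS129 status too, since the link with death is only qualitative and needs measuring in your tissue.
4. Repeat on spare sections with NeuN, GFAP or Iba1 added. By four months, astrocytes may hold most inclusions. They can survive for months, against roughly a week for affected neurons, so compare your times within each cell type.
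5. Check pS129-negative calls with anti-GFP and ubiquitin staining, and support death with TUNEL.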